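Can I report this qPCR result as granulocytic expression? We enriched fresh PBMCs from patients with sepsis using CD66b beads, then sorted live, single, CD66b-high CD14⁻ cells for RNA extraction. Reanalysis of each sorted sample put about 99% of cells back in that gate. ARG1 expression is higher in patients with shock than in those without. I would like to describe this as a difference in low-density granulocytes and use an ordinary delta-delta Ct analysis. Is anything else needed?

Yes, you can report it that way, and the ordinary analysis is appropriate.

Cell identity becomes a problem when the CD66b bead product from septic PBMCs goes directly into an assay. That product can include CD66b-low CD14⁺ monocytic cells as well as CD66b-high granulocytes. A simple CD66b-positive gate counts both, so monocytic RNA can be credited to neutrophils despite an excellent purity figure.

Your RNA came from cells sorted as CD66b-high CD14⁻ singlets. That gate excludes the monocytic population, and your reanalysis refers to the same gate. Your 99% therefore does describe granulocytic cells, and you have no reason to add a depletion or adjust for monocyte content.

Proceed as you planned:

1. Confirm that the no-template and no-reverse-transcriptase controls are clean, and that the target and reference assays have similar efficiencies close to 100%.
2. Check that your reference genes are stable between patients with and without shock.
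3. Average the technical replicates. For each patient, calculate ΔCt as the ARG1 Ct minus the mean reference Ct.
4. Compare ΔCt between groups, treating each patient as one observation. Welch's t-test is a reasonable choice, or use a linear model if you have planned clinical covariates.
5. Calculate ΔΔCt as the mean ΔCt with shock minus the mean ΔCt without shock. Report the fold change as 2^(−ΔΔCt), and transform the confidence limits in the same way.
6. Describe the material as "CD66b-high CD14⁻ low-density granulocytes sorted from PBMCs," and show the gates and reanalysis.

Your proposed name is the right one to keep. Calling the cells myeloid-derived suppressor cells without qualification would require a T-cell suppression assay, since ARG1 expression alone does not demonstrate that function.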